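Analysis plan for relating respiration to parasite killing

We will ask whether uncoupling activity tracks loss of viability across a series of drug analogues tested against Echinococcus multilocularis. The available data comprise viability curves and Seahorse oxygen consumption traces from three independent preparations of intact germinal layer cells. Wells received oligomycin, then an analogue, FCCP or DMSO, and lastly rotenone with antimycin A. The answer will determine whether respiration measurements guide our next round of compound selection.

The respiratory endpoint will be F = (post-injection rate − pre-injection rate) / pre-injection rate, taken within each well at the analogue or control addition. Wells starting close to cell-free background will be excluded.

We will not subtract the terminal rate by default. In these cells, oxygen use can persist unchanged under rotenone and antimycin A despite a working response to FCCP. Labeling it non-mitochondrial would produce unstable ratios that could hide or fabricate a relationship with killing.

As this insensitivity has a single-laboratory basis, a pilot will compare inhibitors with vehicle and validate the stocks in mammalian cells. Conventional correction will apply only if parasite respiration settles at a clearly lower level.

An analogue will count as a supported uncoupler when F reproducibly exceeds same-plate DMSO values and follow-up TMRE imaging shows reduced membrane potential, measured as fluorescence per area in about 30 aggregates per condition. Reversal by the inhibitors will not be required.

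For these analogues, we will report peak F and its concentration, then relate that concentration to viability IC50 by rank correlation. An association alone will not establish causation.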